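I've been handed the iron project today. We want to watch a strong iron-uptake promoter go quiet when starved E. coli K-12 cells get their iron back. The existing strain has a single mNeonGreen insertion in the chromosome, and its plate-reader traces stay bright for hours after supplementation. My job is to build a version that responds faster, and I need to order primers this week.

Ordinarily I'd add the middling AAV degradation tag, but its reputation comes from plasmid GFP. At one copy it could wipe out my signal, even with this promoter. I'll order the gentler ASV tag. mNeonGreen is so easily destabilized that ASV should give a half-life around an hour while leaving over half the light. That expectation comes from Salmonella, and labs disagree, so I'll check brightness against nonfluorescent cells, then halt translation and time the decay against our untagged strain.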